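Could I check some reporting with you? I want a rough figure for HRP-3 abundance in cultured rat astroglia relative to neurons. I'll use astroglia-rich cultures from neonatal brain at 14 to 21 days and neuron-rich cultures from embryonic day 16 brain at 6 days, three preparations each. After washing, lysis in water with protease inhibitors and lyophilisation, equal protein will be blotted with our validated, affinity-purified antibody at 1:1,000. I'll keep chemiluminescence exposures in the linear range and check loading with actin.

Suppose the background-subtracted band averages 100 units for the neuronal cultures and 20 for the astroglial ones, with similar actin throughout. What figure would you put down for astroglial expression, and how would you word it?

My first thought is whether leftover neurons could supply the astroglial band. To explain all of it, they would need to contribute about a fifth of the culture's protein, assuming similar HRP-3 content to the cultured neurons. Neonatal neurons survive dissociation and two to three weeks of standard glial culture poorly, so I'd expect a trace, worth a few units at most.

Next I wonder what the handling does. Washing removes serum protein that would otherwise dilute the samples. Water ruptures cells but could leave some HRP-3, which can be nuclear or bound to microtubules, in insoluble material. That would matter if a pellet were discarded, but I see no clearing spin here. Lyophilisation removes water while retaining protein, and any aggregation should be reversed by SDS sample buffer. With protease inhibitors present, I see no likely route to a large selective loss.

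Finally, actin needn't be equally abundant in the two cell types. However, the comparison rests on equal total protein, and similar actin means that normalising would barely move the ratio. Linear exposures and a validated antibody make that ratio adequate for a rough figure.

I'd put down about 20%, and write: "Per unit of total protein, HRP-3 immunoreactivity in astroglia-rich cultures (neonatal, 14 to 21 days in vitro) was approximately one fifth of that in neuron-rich cultures (embryonic day 16, 6 days in vitro; three preparations each)."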